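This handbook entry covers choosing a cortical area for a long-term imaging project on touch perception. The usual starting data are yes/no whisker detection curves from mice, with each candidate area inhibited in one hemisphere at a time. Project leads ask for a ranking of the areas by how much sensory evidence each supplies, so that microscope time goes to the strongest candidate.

1. Before ranking, collect interleaved contralateral, ipsilateral and bilateral silencing for each area, matching light per site. Contralateral silencing can promote "no" and ipsilateral silencing "yes", so side differences may rank areas by bias.

2. Compare each condition with laser-off, including stimulus-free trials, and check that opposing false-alarm shifts cancel bilaterally. Published results are mixed, so this cannot be assumed.

3. Where bias cancels, rank by bilateral loss of psychometric slope, with confidence intervals. These sensory effects may be much smaller than the unilateral deficits, leaving no clear winner.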